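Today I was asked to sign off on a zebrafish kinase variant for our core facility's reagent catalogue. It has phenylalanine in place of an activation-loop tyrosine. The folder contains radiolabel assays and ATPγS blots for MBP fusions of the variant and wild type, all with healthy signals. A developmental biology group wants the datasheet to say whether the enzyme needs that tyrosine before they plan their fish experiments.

Everything in this folder describes the variant with MBP attached. The two assays agree, but they examine the same construct, and another repeat would too. A mutant like this can work with MBP and lose almost everything with GST. Wild type may work with both, so its good behavior gives me no assurance. Perhaps MBP steadies a fragile protein, or perhaps GST dimers make matters worse. The evidence is too slim to tell me the cause or the odds, so I need to test our enzyme.

My first job is to get wild type, variant and a kinase-dead control into both vectors and purify all six together. That matters more than trying other amino acids. I will make independent batches to learn how much preparation alone changes the rates.

Next I will split each batch, cleave one portion and remove the tag. This is a useful precaution, although the released kinase may keep whatever folding or phosphorylation state it acquired during expression.

Then I will measure self-phosphorylation and substrate phosphorylation together, within the linear range. I must match moles of kinase, because these constructs have different masses. For each format I will compute (variant rate − dead rate) / (wild-type rate − dead rate) and compare the gaps between formats with batch scatter.

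If activity survives everywhere, the datasheet can say that the substitution is tolerated in vitro. Calling the tyrosine required would take near-zero values everywhere. If formats disagree, I will write "construct-dependent" and look at aggregation, stability and phosphorylation of the loop.

I will also suggest that the fish group compare variant and wild-type rescue in null animals, using the native promoter and checking protein levels. A failed rescue could reflect regulation as well as catalysis. For now, my entry will read "active as an MBP fusion; residue requirement provisional."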